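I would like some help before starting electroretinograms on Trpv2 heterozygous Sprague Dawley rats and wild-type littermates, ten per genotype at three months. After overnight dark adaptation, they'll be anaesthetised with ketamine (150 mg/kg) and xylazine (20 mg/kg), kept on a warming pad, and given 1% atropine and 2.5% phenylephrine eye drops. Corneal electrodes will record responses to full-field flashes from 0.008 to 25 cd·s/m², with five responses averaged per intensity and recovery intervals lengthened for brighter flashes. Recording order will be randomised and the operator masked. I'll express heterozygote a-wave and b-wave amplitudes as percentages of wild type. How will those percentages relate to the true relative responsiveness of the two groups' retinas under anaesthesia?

Let's follow a rat through the session. Overnight its rods regain full sensitivity, and they keep it provided we inject and place electrodes under dim red light. The drops then relax the iris sphincter and contract the dilator. Could the heterozygote end up with a smaller pupil? Both drugs act directly on the iris, overriding most differences in autonomic tone, and this albino iris has no pigment to retain the drugs and blocks light poorly anyway. Even a 10% smaller diameter would cost only about 0.09 log units of light, which modestly affects dim responses and barely affects those near saturation. We have no particular reason to expect even that difference.

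Meanwhile, the anaesthetic slows the rat's breathing and heart. Here we should pause, because 150 mg/kg ketamine with 20 mg/kg xylazine is roughly twice a usual rat dose and carries a real risk of respiratory depression or death. We should review it with the vet before starting and monitor oxygenation. For the percentages, though, a shared proportional depression cancels. Heterozygotes could tolerate poor perfusion differently, but that would be a real difference in their retinas under this anaesthetic, which is what we are asking about, though it might not carry over to awake animals.

Then come the flashes. Dim ones bleach almost nothing, and even the brightest bleach only a small fraction of the rhodopsin, so with longer recovery intervals the rods should be ready for each repeat. They remain warm and essentially dark-adapted while we measure them.

We should therefore expect the percentages to track the true relative responsiveness under anaesthesia, without substantial systematic inflation or masking. A heterozygote b-wave at 70% of wild type means about 70% of the response at that intensity. The a-wave percentages will be most dependable with brighter flashes, since that wave is tiny at the dim end.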